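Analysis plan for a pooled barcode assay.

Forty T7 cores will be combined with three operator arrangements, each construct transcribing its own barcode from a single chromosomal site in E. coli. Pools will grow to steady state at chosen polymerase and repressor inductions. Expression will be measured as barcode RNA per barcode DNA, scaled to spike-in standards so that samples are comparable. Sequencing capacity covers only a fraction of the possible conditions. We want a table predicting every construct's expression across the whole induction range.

Model. Expression will be fitted as

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with x = T/K_A.

The final term matters most for repressed entries. These promoters keep a residual output proportional to drive x, however much repressor is supplied. Omitting it would exaggerate repression, and one floor per operator would misplace cores whose drives differ widely. It stays linear and outside the fraction because it continues growing after activation saturates.

Parameter sharing. The maximum α, background β and exponent m will be common to the pool. Each core receives only a K_A. Each operator arrangement receives its own K_R, n and δ.

Procedure.

1. Relative polymerase T and repressor R will be calibrated by expressing a reporter from the same cassettes.
2. A pool without polymerase will reveal host promoters formed by operators or junctions. Affected constructs will be redesigned or have that activity added to β.
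3. A reference core's polymerase series without repressor will determine α, β, K_A and m, with m unconstrained.
4. For each arrangement, a repressor series at fixed, fairly strong drive will determine K_R and n from the decline, and δ = (floor − β)/x from the plateau. We will require adequate read counts and rising R along that plateau, since exhausted induction can imitate one.
5. Other cores' K_A values will come from an unrepressed sample at subsaturating polymerase.
6. Very different cores and a second polymerase level will be held out for validation at saturating repressor. Within each arrangement, floor minus β against x should follow a single line through the origin. Errors will be assessed on a log scale.

Limits. The leak term is empirical, and support for transfer across polymerase levels is thinner, so that check will be reported separately. Parameters will not be extended to other polymerases, σ70 promoters, or constructs with enough binding sites to deplete free regulator.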